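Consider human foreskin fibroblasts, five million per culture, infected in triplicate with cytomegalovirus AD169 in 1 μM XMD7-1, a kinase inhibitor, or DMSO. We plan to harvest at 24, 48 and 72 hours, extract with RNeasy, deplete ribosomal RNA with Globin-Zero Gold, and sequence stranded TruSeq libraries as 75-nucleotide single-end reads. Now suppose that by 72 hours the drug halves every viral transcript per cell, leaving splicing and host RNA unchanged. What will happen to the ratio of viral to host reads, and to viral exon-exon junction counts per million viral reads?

I start from the fact that sequencing measures shares of a library. If a control cell contains V viral and H host RNA after depletion, a treated cell contains V/2 and H. Sequencing depth scales both together, so it cancels from their ratio.

I wonder whether Globin-Zero Gold could distort this, since it is intended for blood. However, it removes cytoplasmic and mitochondrial ribosomal RNA as well as globin transcripts, and fibroblasts have essentially no globin to lose. It would need to remove viral RNA very differently between treatments to matter, and I see no reason for that.

I also consider whether 75-nucleotide single-end reads miss junctions. They miss some with short overhangs, but equally in both groups. With every viral transcript halved and splicing unchanged, the mixture of viral sequences is identical, so only the sampling of rare junctions gets worse.

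I therefore expect the viral-to-host read ratio to halve at 72 hours, while viral junction counts per million viral reads stay the same within sampling noise. The viral percentage of all reads will fall by less than half, for example from 50% to 33%, and raw viral junction counts at equal depth will fall in step with it.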